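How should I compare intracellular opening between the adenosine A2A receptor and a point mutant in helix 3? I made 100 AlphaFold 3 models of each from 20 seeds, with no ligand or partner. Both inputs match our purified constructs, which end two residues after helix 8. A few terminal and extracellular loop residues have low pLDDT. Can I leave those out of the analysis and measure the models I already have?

AlphaFold 3 builds all the residues you submit together, so even poorly predicted ones can affect the confident parts. For a receptor modeled alone, this matters when a long, disordered C-terminal tail settles into the G protein cavity and biases the helices outward. Masking it afterward cannot undo that, and you would need to cut the sequence after helix 8 and predict again.

Your inputs already end there. Two extra residues cannot reach around and fill the cavity, so yes, go ahead with the models you have.

1. Confirm that the transmembrane helices and helix 8 are well formed, and that your measuring positions have reasonable confidence. Leave the uncertain termini and loop residues out of any superposition.

2. Map generic residue numbers onto your construct. In every model, take the Cα distance from 3.50 to 6.36 and from 5.58 to 8.47.

3. Choose two distances across the ligand pocket, and measure them at identical positions in both proteins.

4. Draw a two-dimensional histogram for each pair of distances, using the same bins and axes for wild type and mutant. Add points for experimental active and inactive A2A structures.

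5. Compare the whole distributions. Split the seeds into two groups and see whether any shift appears in both, since models sharing a seed are not fully independent.

If the mutant moves toward the active reference, report that as a predicted tendency to open. The share of open models is not an equilibrium population, and both ensembles may lean toward the many A2A structures available for training. The predictor can also be insensitive to single substitutions, so overlapping histograms would not show that the mutation does nothing.

Since you already have purified protein, a conformational sensor or a G protein-binding assay would be a sensible way to test either outcome.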